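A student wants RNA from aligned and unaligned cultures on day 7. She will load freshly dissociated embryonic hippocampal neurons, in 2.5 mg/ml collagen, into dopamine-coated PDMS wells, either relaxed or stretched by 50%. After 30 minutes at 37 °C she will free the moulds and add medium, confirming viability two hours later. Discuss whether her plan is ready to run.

Model answer: One group is deformed after its matrix has solidified, and its health is assessed almost at once. A solid can hand stress on to whatever it encloses, and a prompt test misses damage that develops slowly.

Here the recoiling mould compresses set collagen, probably injuring the neurons even though they are rounded. Most will pass the stain, yet few will survive to day 3. She would attribute to alignment the RNA differences caused by cell loss.

The plan needs an earlier release, which matters more than a smaller stretch. She should load ice-cold, hold for about five minutes at room temperature until short fibrils appear, and release before the 30 minutes at 37 °C. This aligns the gel and spares the cells. Before extracting RNA, she should compare sister gels from both groups on day 3 or later, by live/dead staining and a metabolic assay.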